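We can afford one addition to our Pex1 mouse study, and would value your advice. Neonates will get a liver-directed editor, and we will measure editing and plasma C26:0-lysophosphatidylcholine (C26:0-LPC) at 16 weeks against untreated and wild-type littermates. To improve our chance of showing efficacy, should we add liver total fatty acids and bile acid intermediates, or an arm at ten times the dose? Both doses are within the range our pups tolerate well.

Toxicity is what most people would ask about, but your higher dose is tolerated, so that needn't decide it.

What strikes me is that all your biochemical evidence rests on one molecular species. Pushing a treatment harder helps only when the readout is limited by the step being treated. If that species is held up by other inputs or by its own turnover, more repair may leave it where it was.

With only C26:0-LPC to go on, you would probably buy a second flat result, and conclude that even a large dose does nothing for metabolism. In this model, the marker stays near untreated levels through 16 weeks, and a tenfold dose increase shouldn't be expected to move it. Measuring it in liver won't help, since it persists there too, even while total hepatic C26:0 approaches normal. We don't know why.

Add the liver assays. Freeze tissue from every animal that you bleed, and measure total C26:0, phytanic and pristanic acids, and C27 bile acid intermediates. Base efficacy on those, expecting values close to wild type if about half of the alleles are corrected, and write down now that you predict roughly no reduction in C26:0-LPC.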